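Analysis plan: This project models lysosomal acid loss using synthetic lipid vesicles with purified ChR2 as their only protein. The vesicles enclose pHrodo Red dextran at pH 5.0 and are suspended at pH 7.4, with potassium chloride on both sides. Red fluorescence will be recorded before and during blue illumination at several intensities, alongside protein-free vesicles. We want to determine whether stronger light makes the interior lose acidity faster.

**Expected direction.** We will interpret channel opening as allowing protons to flow outward down their gradient. That prediction can fail in living lysosomes, where ChR2 causes net acidification while V-ATPase is operating. Our vesicles contain no protein besides ChR2, so no pump can oppose the leak. We therefore expect internal pH to rise and pHrodo to dim, and will use a standard leakage analysis.

**Processing.** Each trace will be background-subtracted and divided by its mean before illumination. We will convert these values to pH using vesicles equilibrated with ionophores in buffers of known pH, normalised to their signal at pH 5.0.

**Primary outcome.** We will fit the initial slope of pH against time and subtract the slope from protein-free vesicles under matching light. This corrects for passive leakage and apparent changes due to bleaching. Corrected rates will be plotted against intensity, with independent reconstitutions as replicates.

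**Interpretation.** A rate that increases with intensity will support light-dependent proton escape through ChR2. Conclusions will apply to this reconstituted system.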